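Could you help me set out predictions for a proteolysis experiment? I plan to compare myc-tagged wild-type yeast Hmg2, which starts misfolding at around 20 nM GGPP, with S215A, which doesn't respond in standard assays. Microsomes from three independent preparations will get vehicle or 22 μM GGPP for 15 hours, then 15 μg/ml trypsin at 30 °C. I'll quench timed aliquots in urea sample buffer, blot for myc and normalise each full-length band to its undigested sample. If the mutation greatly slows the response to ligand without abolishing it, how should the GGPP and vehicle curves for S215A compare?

Let's draw the fraction of full-length protein against time in trypsin. There are two clocks here: the 15 hours in which GGPP can change the conformation, and the short digestion that reads it out. We're using about a thousand times the concentration at which wild-type starts responding, so a slow mutant has a generous opportunity to convert.

Now suppose we reach the wrong conclusion although wild-type responds and the vehicle samples look fine. Working backwards, the step those controls can't see is GGPP acting overnight as an amphipath, loosening the membrane or protein nonspecifically. That would also accelerate digestion. How likely is it? At 22 μM, GGPP is roughly 0.001% by weight, well below the levels at which ordinary detergents solubilise microsomes. It can accumulate in membranes, but it would have to disrupt them enough to expose new cleavage sites, and extra time doesn't increase its equilibrium partitioning. We should regard that as the less likely explanation. A close analogue that is inactive on wild-type, given at the same dose for the same time, would test it directly.

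We might also worry that the protein deteriorates overnight. The vehicle ages equally, and normalising to each undigested sample removes differences in starting amount. Ageing would hide the response only if the vehicle sample became so fragile that it vanished by the first time point, which we would see on the blot.

So if S215A is slow but still responsive, we predict that both curves start at 100% and the GGPP curve falls faster, lying below vehicle at intermediate digestion times. The gap should approach that of wild-type if conversion is complete by 15 hours, and be smaller if it is partial. A mutant that cannot respond would give overlapping curves.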